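To detect something in a living cell, we usually bind it, and binding has consequences. Express a fluorescent sensor for the membrane lipid PI3P, and it withholds that lipid from its normal partners. The cell's central recycling compartment falls apart, although a routine export assay looks fine.

Or load neurons in the mouse dentate gyrus with plenty of a slow calcium indicator. They become easier to excite, possibly because it soaks up calcium, and seizures can follow. Both sensors alter the system they describe.

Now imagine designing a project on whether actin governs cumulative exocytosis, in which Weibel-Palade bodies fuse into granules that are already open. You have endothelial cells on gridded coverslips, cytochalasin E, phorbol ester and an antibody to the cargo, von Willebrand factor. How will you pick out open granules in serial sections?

Your decision is whether to bind a molecule that is still on the move, and so risk changing its course. The antibody is your sensor. In the medium it snags cargo, exaggerating the drug's effect and suggesting that actin picks fusion partners.

Unlike those sensors, it looks almost innocent alone. And cytochalasin alone, despite leaving granules open for minutes, adds no cumulative fusion. Only together do they drive it to about half of events, probably by stalling clathrin-mediated retrieval.

So use four arms: drug and vehicle, each with and without antibody during stimulation. Fix, skip permeabilisation, and label with antibody and 10 nm gold. Count the fraction of open granules contacting another, and let the two antibody-free arms answer your question.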